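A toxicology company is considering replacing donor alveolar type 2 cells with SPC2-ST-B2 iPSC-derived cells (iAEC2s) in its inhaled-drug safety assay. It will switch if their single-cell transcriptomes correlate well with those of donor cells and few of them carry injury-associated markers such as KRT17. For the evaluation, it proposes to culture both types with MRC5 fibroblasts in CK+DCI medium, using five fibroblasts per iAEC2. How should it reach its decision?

Question 1. Could the proposed evaluation reject a suitable line?

Yes. Under these conditions, the fibroblasts make this line lose SFTPC and yield KRT17-high cells within a week, and its correlation with donor cells drops. Donor cells largely keep SFTPC. The shared culture therefore works against the line on both criteria.

Question 2. What should the company run?

It should grow the iAEC2s feeder-free in CK+DCI, in Matrigel droplets at 400 cells/µL, starting seven days before capture. Donor cells start 21 days before capture, at 5,000 with 50,000 MRC5 cells per insert, and stay unpassaged. Uncultured cells from the same donors provide a second reference. Live cells are sorted, with EPCAM selection for cocultures and no SFTPC reporter gate, which would mask drifting cells.

Question 3. How should it read the results?

It should expect high correlation, alongside greater proliferation and lower maturity, and allow that feeders and culture time contribute to the differences. It should apply both criteria to the feeder-free iAEC2s and, if they pass, develop the assay in that format.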